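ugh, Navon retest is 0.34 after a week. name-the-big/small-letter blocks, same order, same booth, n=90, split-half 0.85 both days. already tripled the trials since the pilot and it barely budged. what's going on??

That's normal when people are told which level to report: expect a retest of 0.3 to 0.4. The score probably reflects temporary states, which both halves of a session share but next week's visit doesn't. More trials only reduce trial noise, and you have little left: even correcting for it, the retest is only about 0.40 (0.34/0.85).

Blocking may contribute. If someone is still warming up during the big-letter block or flagging during the small-letter one, that goes straight into their global advantage, and split-half counts it as signal. If you have several blocks per level, compute the advantage from separate block pairs and correlate those within each day. A drop towards 0.34 points to the blocks, so try more, shorter ones, say eight per level of 24 trials in ABBA order.

While you're there, check that the 0.85 is for the local minus global difference, as raw RTs are nearly always highly reliable. Plot day one against day two as well, since a few extreme people can move either correlation.

If separate blocks agree well, people really are changing between days, perhaps in alertness or how they look at the stimulus. Fix viewing distance with a chinrest, match time of day, and jitter stimulus position so nobody can park their gaze on one small letter. Suspect practice or strategy if the mean advantage shifted or late day-one blocks predict day two better than early ones. A familiarisation session should help with that.

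If you need a trait measure, pilot Kimchi-Palmer matching, where people pick which of two figures resembles a briefly shown reference, with no level specified. Interleave 32 free-choice trials, scored as global versus local preference, with 32 having one correct match, scored as median correct local minus global RT. Both can retest around 0.6 to 0.7, though that's less certain for RT, so check over two sessions even if its split-half looks poor. They barely correlate with Navon, so you'd be measuring a different bias.

If you need Navon itself, do those reanalyses, then bring 40 or so back for an identical third session. If days two and three agree much better, it was probably practice. If not, spend your trials on several short visits: averaging four should give a reliability of about 0.67, and six about 0.76. If that's impractical, keep the task for group effects, where low retest reliability matters much less.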